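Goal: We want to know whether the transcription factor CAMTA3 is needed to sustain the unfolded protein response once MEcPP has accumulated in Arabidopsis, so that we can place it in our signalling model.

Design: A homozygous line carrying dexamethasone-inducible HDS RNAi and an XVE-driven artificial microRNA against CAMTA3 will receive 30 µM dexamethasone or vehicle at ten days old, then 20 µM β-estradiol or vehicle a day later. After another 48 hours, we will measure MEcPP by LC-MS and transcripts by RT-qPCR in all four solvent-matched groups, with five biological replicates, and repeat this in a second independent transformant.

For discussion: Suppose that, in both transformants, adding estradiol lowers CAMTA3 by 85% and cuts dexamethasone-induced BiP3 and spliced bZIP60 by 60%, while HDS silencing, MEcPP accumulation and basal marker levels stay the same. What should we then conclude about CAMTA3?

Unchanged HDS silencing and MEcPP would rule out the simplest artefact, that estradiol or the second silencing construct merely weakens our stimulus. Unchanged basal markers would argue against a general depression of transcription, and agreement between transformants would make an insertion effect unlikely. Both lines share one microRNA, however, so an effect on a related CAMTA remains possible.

Both lines also share the inducer, which raises a more basic question. What does estradiol itself do to a seedling responding to MEcPP? We are treating it as a neutral switch, yet it could interfere somewhere between the metabolite and our markers. That would leave silencing and MEcPP intact, and might be invisible in unstressed plants, where there is no induction to suppress. Every observation could therefore be the same whether or not CAMTA3 matters.

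To tell these apart, we need stressed plants that receive estradiol and keep their CAMTA3. We should repeat the experiment with the parental HDS silencing line included, giving each genotype dexamethasone followed by either estradiol or vehicle, and compare the fold reductions directly. If the parent also loses about 60% of its marker expression, estradiol is enough to explain our result. If the transformants lose clearly more, that excess is the effect of the construct, and microRNA specificity becomes worth checking. Until then, we should report that estradiol treatment reduces these markers and leave the role of CAMTA3 unassigned.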